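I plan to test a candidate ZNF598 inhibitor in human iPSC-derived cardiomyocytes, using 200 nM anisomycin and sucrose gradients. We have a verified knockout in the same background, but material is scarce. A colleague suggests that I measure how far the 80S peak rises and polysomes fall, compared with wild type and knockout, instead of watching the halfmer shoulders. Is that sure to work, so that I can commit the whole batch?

Your cell type and dose could change the 80S response, so no, it isn't guaranteed. Watching halfmers is risky, though: in anisomycin-treated human cells they can persist without ZNF598, making real inhibition look like failure. Loss of ZNF598 can instead suppress the shift from polysomes into 60S and 80S.

Pilot the timing, then run wild type and knockout, with and without anisomycin, in triplicate. Quantify polysomes, 60S and 80S, reporting halfmers separately. Drop 80S if it doesn't separate the controls. If nothing does, adjust dose and timing. Commit the batch only once you have a signal that separates them.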